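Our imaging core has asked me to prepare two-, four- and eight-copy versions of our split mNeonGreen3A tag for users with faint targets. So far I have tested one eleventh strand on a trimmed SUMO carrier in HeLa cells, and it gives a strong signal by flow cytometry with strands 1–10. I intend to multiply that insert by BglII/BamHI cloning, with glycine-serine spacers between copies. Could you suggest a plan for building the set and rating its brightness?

Change the starting unit before you multiply it. Extra native strands add surprisingly little light, most likely because they bind one another instead of the large fragment. Spacers and surplus partner do not cure this.

First, remove residues 14–16, the aspartate and methionine pair, from the unit. They matter little to the fold, and modeling places the methionines in a cluster between repeats, although that explanation remains unproven. Prepare units ending in one or two added aspartates, and also try each with phenylalanine 12 changed to tyrosine.

Next, double every candidate and the native unit to four copies on SUMO. Pick your winner at this stage, because good performance as a single tag does not predict a good array.

For scoring, coexpress a reference fluorophore from the tag transcript and use a fourfold excess of separately marked large-fragment plasmid at constant total DNA. Record the median split-to-reference ratio in marker-positive cells. Quote it relative to both one copy and the intact protein, since a weak single copy exaggerates the gain.

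Finally, verify the spectrum, and test the eight-copy version for brightness and aggregation before distributing it.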